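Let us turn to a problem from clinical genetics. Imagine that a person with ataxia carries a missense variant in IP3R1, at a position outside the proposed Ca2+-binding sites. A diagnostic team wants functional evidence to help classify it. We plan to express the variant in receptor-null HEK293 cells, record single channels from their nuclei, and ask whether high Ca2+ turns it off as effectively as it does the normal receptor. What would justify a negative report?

You might load the pipette with 5 mM Na-ATP, get lively channels and accept overlapping curves. But consider the CD site, a putative inhibitory Ca2+-binding site. In human IP3R1 homotetramers in DT40 nuclei, without added Mg2+, mutations there can look normal at 5 mM ATP and show weakened inhibition at 100 µM. Even 10 µM IP3 leaves the double mutant looking normal at high ATP. We do not know whether our variant in our cells shares this behavior, so we test for it.

Make 100 µM Na-ATP your lead condition and 5 mM your second, each with 1 µM IP3 and no added Mg2+. Remember that ATP binds Ca2+, so compute the free Ca2+ and then measure it. Trace the whole wild-type bell at each ATP level, going far past 10 µM Ca2+, and lay the variant's curve over it.

Does it rise and peak normally, then stay too active? At either ATP level, report that as reduced inhibition. If it tracks wild type at both, tell the team that you found no inhibition defect in the conditions tested, and name those conditions.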